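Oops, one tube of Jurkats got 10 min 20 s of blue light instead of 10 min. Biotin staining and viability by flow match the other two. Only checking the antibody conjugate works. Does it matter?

No, it doesn't matter. Twenty seconds is only about 3% more light, probably less than the variation between positions under the lamp, and your staining and viability agree across the tubes. Keep it with the other two and jot down the actual time.

As long as the biotin signal is clearly above your negative control, the conjugate works and you can move on to the real experiment.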